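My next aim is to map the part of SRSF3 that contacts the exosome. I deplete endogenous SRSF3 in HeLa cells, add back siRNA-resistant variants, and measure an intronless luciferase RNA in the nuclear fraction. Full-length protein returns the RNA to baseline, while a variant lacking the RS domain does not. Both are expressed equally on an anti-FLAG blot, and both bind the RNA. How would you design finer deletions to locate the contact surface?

Finer deletions will locate a contact only if your rescue assay reports on that contact. SRSF3 depletion in HeLa takes the exosome adaptor NEXT down with it, lowering RBM7, ZCCHC8 and MTR4. Full-length SRSF3 might rescue by replenishing these proteins, in which case you would be mapping a region needed to maintain them.

Begin by blotting control, knockdown and both add-backs for all three subunits, SRSF3, RRP40 and a loading control. Read the bands against serially diluted control lysate. In matching nuclear RNA, measure a promoter upstream transcript as a gauge of NEXT function, with RRP40 knockdown as the positive control.

If NEXT recovers only with full-length protein, the variant's failure cannot be assigned to recruitment. Adding MTR4 alone is unlikely to fix this, since its partners can stay low.

If NEXT and the control substrate recover with both constructs while luciferase RNA stays high with the variant, make short overlapping deletions across the RS domain. Repeat the panel for each, check localization and cytoplasmic RNA, and test RNase-resistant co-precipitation with RBM7 and the exosome in undepleted cells.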